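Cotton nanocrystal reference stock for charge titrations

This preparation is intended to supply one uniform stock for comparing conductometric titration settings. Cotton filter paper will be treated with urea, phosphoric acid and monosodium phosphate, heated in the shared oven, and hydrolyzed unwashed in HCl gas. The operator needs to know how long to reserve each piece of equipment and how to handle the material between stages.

1. Combine the paper (as anhydroglucose), phosphoric acid, monosodium phosphate and urea in water at 1:0.5:0.5:4.7 by moles, a working ratio for phosphorylation.
2. **Reserve the vented oven for 72 hours at 105 °C, and use all of it.** Undercured, unwashed cotton blackens beyond recovery almost instantly in room-temperature HCl gas.
3. Do not unload by eye. Dry, white paper can conceal urea, which decomposes slowly, and mild surface browning is normal in a full cure.
4. Blend the solid and let it absorb ambient moisture, because hydrolysis requires water. About 6.5 wt% of the total mixture is suitable.
5. Hydrolyze for four hours in 1.1 bar HCl at room temperature. Wash afterward, since free acid and phosphate would distort the titrations.

Is this sure to prevent blackening? For this cotton formulation, you can rely on the 72-hour cure. Stopping sooner, even at constant mass, is only something to try. Check it by splitting a small batch between the two schedules, with matching humidity and HCl exposure and no washing. Blackening of the shorter half alone means that cure is insufficient. Make the reference stock on the three-day schedule.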